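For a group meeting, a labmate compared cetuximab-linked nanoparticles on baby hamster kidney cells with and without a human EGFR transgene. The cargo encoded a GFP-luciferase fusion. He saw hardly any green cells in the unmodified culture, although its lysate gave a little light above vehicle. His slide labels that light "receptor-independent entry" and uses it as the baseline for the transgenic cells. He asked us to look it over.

Repeat the delivery with excess free cetuximab on both cultures, including the unmodified one. Lacking the human transgene does not make a hamster cell EGFR-negative, and cetuximab's inability to bind mouse EGFR cannot be extended to every rodent. Scarce green cells are little reassurance, because counting can miss weak delivery that luminescence detects.

He should give the antibody an hour's head start and keep it in the medium, trying roughly 80 µg/mL and adjusting until more has no further effect. With normalized, vehicle-subtracted readings, the receptor-dependent fraction in each culture is (unblocked − blocked)/unblocked. The blocked transgenic wells become his baseline. An isotype competitor should change nothing, and particles with an unrelated antibody should read near that baseline.

His corrected transgenic value will probably barely move, but the label could be wrong for most of the light it describes. Blockable signal and cetuximab staining in unmodified cells would suggest hamster EGFR, although the case remains indirect without knockdown or knockout. For now, the slide should read "independent of human EGFR."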